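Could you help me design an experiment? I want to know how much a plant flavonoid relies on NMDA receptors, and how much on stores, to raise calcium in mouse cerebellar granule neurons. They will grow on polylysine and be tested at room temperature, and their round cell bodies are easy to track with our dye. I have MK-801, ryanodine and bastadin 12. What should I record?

Be careful about letting the easiest thing to track decide every comparison. Tests that watch for the same kind of event all overlook the same exceptions. When one yeast is tested against another, clearing, death stains and colony counts can all say "no response" while the cells are changing shape, because all three register only inhibition or death.

Your equivalent of the shape change is calcium entering beyond the cell body. Store blockers can erase the somatic signal, and MK-801 leave it intact, even when plenty of calcium is entering through NMDA receptors, probably on dendrites. Somatic traces would then exaggerate the role of stores.

Record neurites, somata and total cellular area separately, at about one and five minutes, over a range of flavonoid concentrations. Compare no blocker, 0.5 µM MK-801, 200 µM ryanodine plus 2.5 µM bastadin 12, and both treatments together. Neurite imaging isn't a validated way to exclude entry, so back it with ten-minute ⁴⁵Ca uptake, including wells with blockers alone. Report fluorescence and uptake side by side, without merging them into source percentages, because they measure different quantities.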